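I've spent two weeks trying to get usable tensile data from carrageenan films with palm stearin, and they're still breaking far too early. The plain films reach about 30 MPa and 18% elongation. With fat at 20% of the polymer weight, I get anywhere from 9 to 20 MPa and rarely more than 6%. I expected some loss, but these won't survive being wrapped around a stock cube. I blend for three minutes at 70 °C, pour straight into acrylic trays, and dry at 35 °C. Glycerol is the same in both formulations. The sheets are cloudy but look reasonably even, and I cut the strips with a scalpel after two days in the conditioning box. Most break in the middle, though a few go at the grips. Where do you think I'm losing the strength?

My best bet is that the stearin is forming coarse droplets and crystal clumps that start cracks. You don't mention an emulsifier, and without one the fat can coalesce as soon as blending stops. Scattered strengths with mostly central breaks fit flaws within the film. I'd work through the causes in this order:

1. The emulsion is too coarse or unstable. Add Tween 80 at about 10% of the fat weight, melt the stearin separately, and combine at 70 to 75 °C. Use a rotor-stator at around 13,000 rpm for three to five minutes, aiming for droplets below about 5 µm.
2. Blending is trapping air. Pouring immediately lets the gel lock in bubbles, which the cloudiness hides. Keep the mixing head submerged, then degas for five to ten minutes at about 60 °C under gentle vacuum, without boiling.
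3. The fat is separating or growing coarse crystals during drying. Stearin is partly liquid at 35 °C, so dry one tray at 20 to 25 °C with good airflow. A greasy top face points to this problem.
4. The cut edges are adding scatter. Use a fresh blade in one stroke, and exclude grip breaks. This can't explain the wrapping failures, though.

The quickest check is to put an existing film under a light microscope, including a broken edge. Between crossed polarizers, fat crystals appear bright, while bubbles stay dark inside. Also examine the hot emulsion on a warm slide immediately and ten minutes after blending. Growing droplets confirm instability.

Next time, cast the improved emulsion at 10% and 20% fat alongside a fat-free control blended and poured the old way. If that control weakens too, air is contributing.

If the results become consistent but the films still crack around the cube, raise glycerol by five to ten percentage points of polymer weight, accepting some loss of strength and barrier. Failing that, stay at 5 to 10% fat or replace part of the stearin with liquid oil.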